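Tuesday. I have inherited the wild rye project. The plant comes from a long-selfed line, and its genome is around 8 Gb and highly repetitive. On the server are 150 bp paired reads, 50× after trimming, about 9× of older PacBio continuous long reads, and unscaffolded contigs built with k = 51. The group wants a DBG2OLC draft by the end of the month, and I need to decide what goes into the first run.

These contigs came from a graph that merges identical sequence, so many copies of a retrotransposon end up as one very deep contig, while read errors leave shallow scraps. DBG2OLC will pair long reads by the contigs they share. If I leave everything in, reads from different chromosomes will look like neighbours.

So my first job is a plot of depth against length. I expect single-copy k-mer depth near 50 × (150 − 51 + 1)/150, or 33, but I will trust wherever the long contigs gather. If that is 33, I will start by keeping depths of 17 to 50, and only lengths over 300 bp, since tiny contigs anchor poorly.

I must not loosen the limits just because most contigs vanish, even with over a third of the bases. The long reads can bring that sequence back, and the draft may end up bigger and less broken.

This has little testing across species, so I will queue an otherwise identical unfiltered run and compare N50, total length, BUSCO and properly paired reads.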